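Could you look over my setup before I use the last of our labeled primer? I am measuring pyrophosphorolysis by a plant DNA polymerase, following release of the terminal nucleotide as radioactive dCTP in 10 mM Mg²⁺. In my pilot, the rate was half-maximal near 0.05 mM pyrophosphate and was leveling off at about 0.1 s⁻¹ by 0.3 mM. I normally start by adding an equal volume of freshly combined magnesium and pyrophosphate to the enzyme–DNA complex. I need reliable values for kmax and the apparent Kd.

Your usual setup is suitable. These assays become difficult when approaching saturation takes more PPi than stays dissolved with magnesium, roughly 5 mM. Then the two must be kept apart until the start, and the measurement must finish in the 30 seconds or so before precipitation. Your enzyme is half-saturated at 0.05 mM, so the whole titration lies far below that range, even in a double-strength starting solution. You have no reason to change the mixing order or shorten the time courses.

1. Use final PPi concentrations of 0.01, 0.025, 0.05, 0.1, 0.2 and 0.3 mM, along with a control lacking PPi. Keep the enzyme–DNA concentration well below the lowest of these.
2. Prepare the starting solutions fresh, as you do now. Include unlabeled dCTP at about 20 µM final, so that released label is not reincorporated and the primer is not shortened further.
3. Choose times from k = kmax[PPi]/(Kd,app + [PPi]). Your pilot implies half-lives from about 40 seconds at the bottom to 8 seconds at the top. Take eight or so samples across five half-lives at each concentration.
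4. Quench in excess EDTA, separate dCTP from DNA, and calculate the fraction of label released, subtracting the control.
5. Fit each course to F = A(1 − exp(−kt)), and inspect the residuals.
6. Fit the rates to the hyperbola in step 3, and repeat the series independently to estimate uncertainty.

Use the rates as measured. Your highest PPi concentration can bind only a small percentage of the 10 mM magnesium, so free metal is nearly constant across the series.

Report both constants as apparent, with the buffer and temperature. PPi binds productively only to the pretranslocated complex, so its intrinsic affinity may be tighter. If you later need that value, fit forward and reverse experiments globally with translocation included.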